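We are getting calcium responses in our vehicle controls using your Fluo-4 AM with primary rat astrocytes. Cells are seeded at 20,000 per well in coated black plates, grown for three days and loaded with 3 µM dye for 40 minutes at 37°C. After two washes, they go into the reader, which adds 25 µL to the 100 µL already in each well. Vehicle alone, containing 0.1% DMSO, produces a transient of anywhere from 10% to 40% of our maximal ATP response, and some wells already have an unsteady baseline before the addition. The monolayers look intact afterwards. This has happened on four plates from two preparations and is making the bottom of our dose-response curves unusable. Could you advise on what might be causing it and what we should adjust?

The most likely cause is mechanical stimulation from the addition. Astrocytes respond to fluid shear by releasing ATP, which spreads a calcium signal even through an intact monolayer. The unsteady baselines suggest that washing is also stirring them up.

Please try lowering the dispense speed, starting around 10 to 20 µL per second if your reader allows, with the tip well clear of the cells and mixing turned off. Wash gently with warm buffer, leaving some liquid behind each time, then rest the plate for 20 to 30 minutes at reading temperature. Match the addition's buffer and temperature to the wells, since a mismatch can also trigger a transient.

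On one plate, compare no addition, buffer alone and vehicle at your current and slower speeds. If buffer and vehicle respond alike and both improve with slower dispensing, shear is responsible. A response only to vehicle implicates DMSO, which is less likely at 0.1%, and you can lower it or pre-equilibrate the cells in it. If you use injectors, flush them thoroughly and run vehicle first to exclude ATP carryover.

If baselines remain unsteady, try 1 to 2 µM dye loaded at room temperature and reduce the excitation exposure. A no-wash format or a 10 µL addition is a good fallback, provided you check that your ATP curve still shows adequate mixing.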